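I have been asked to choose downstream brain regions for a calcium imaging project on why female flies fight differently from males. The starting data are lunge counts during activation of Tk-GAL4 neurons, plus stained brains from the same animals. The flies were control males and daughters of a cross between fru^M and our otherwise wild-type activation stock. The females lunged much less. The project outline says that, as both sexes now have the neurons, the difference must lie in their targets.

Those daughters carry a wild-type fru allele opposite fru^M, so they probably lack part of the cluster. One fru^M copy gives females the complete Tk-GAL4 set over fru^4-40, but an incomplete set over wild type. Before choosing targets, I need to know that we are activating comparable neurons.

I will count the existing brains, including faint cells, against the male five or six per hemibrain. Meanwhile I will cross fru^4-40 into the activation stock, recombining if needed. Any restriction to the brain will use Otd-nls:FLPo, because fru^FLP is hypomorphic and would add another fru genotype.

Next I will repeat the activation in fru^M/fru^4-40 females, alongside +/+, +/fru^4-40 and fru^M/fru^4-40 males and females lacking fru^M. Heterozygotes stay separate. I will verify FruM staining, compare counts by ANOVA with Tukey's test, and check registered projection volumes.

I still expect far fewer lunges than in males, even with the full set. With anatomy matched, however, missing cells no longer confound that gap, and those females are the right ones to image.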